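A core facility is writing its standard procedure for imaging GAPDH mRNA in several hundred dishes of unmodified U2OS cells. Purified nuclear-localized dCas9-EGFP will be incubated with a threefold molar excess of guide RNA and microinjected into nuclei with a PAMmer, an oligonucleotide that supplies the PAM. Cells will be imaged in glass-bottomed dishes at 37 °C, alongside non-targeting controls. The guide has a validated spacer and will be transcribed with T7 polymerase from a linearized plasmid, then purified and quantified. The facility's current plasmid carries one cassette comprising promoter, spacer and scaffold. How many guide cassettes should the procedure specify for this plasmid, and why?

The case for multiple guide cassettes comes from expression inside cells, where weak guide production can leave dCas9 unloaded and raise background. Here the plasmid never enters a cell. It is only a template, and the guide is purified, quantified and mixed with protein at a fixed ratio. Cassette number therefore has no route to changing how much guide each nucleus receives.

Supply is not a persuasive objection either. T7 polymerase reuses each template many times, and an ordinary reaction yields tens of micrograms of RNA. Microinjection delivers femtolitre to picolitre volumes, so even with needle loading and waste, several hundred dishes are easily served by routine preparations.

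Extra cassettes would also bring extra promoters and repeated sequence. On a plasmid linearized once, upstream promoters would transcribe through downstream cassettes, giving long products of several sizes unless each unit were separately cut or processed. Repeats can also recombine during propagation. A single cassette ending at the linearization site gives one defined run-off product, which is what a standard procedure needs.

The transcript does carry a 5′ triphosphate, and T7 reactions can generate double-stranded by-products, both of which can stimulate innate sensing. However, purified guide is being delivered in small amounts to the nucleus, away from the main cytoplasmic sensors, and the non-targeting guide shares that chemistry. The threefold excess favours full loading of the protein. The PAMmer and the nuclear localization signal affect binding and distribution, but neither depends on template architecture, and the controls show where the untargeted complex goes. Finally, identical cassettes would add no binding sites on GAPDH mRNA and so could not brighten it.

Specify one cassette and keep the current plasmid. Guide dose is set by the quantified RNA added to dCas9-EGFP, and a single cassette supplies ample transcript of defined length. I am confident that additional copies would bring no benefit.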